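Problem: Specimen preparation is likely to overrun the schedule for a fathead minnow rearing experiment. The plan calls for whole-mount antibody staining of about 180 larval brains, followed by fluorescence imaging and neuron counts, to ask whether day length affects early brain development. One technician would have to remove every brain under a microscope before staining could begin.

Try freeing the brains with trichloroacetic acid and collagenase, which can release them intact from zebrafish three days or older without individual dissection. Fix about ten anesthetized spare minnows in 2% trichloroacetic acid in PBS with 1% Triton X-100, overnight at 4°C. Wash, rock in 1 mg/mL collagenase until breakup starts (10–20 minutes), wash again and swirl gently. Count whole brains and stain them beside normally fixed, hand-dissected siblings. Continue dissecting if only that preserves your antigen or anatomy. Scale up if recovery is sufficient and neurons are equally countable.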